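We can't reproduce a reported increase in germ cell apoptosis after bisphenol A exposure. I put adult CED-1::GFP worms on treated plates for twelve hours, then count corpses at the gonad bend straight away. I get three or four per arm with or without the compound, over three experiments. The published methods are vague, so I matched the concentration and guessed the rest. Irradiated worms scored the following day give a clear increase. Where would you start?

I'd start with timing. Your irradiation control shows that you can detect extra corpses, but it gets a day to develop, while BPA gets twelve hours including uptake. If BPA disturbs meiotic repair, affected nuclei may need a day or more to reach late pachytene, where they die. Nuclei slow through pachytene, so those you score have probably moved only seven or eight rows during your exposure. Start synchronized L4s on BPA and score at 24 and 48 hours, each against age-matched vehicle controls, because baseline apoptosis rises with age.

If that is negative, I'd work through these in order:

- The exposure may need to span development. Treat a group from embryos through adulthood, in parallel if you can.
- The delivered dose may be low. Add BPA to cooled molten agar, use fresh plates, check for crystals, and try half and double your concentration with constant solvent. Live bacteria and plate cholesterol can also affect the response, so ask the authors about both.
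- The effect may be small. Score at least 25 to 30 arms per condition, blind, in each of three experiments.

Count embryonic lethality alongside. More dead embryos with unchanged corpses would show that BPA is active, and I'd then check apoptosis with acridine orange. If neither changes, get the authors' exact protocol and strain before concluding that the result doesn't reproduce.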